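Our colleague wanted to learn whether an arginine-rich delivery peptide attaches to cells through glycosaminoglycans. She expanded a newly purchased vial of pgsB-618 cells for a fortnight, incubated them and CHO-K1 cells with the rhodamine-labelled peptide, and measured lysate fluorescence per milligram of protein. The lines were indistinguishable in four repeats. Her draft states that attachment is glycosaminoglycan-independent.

The draft assumes that the mutant cells lacked heparan sulfate (HS) on the day, and nothing she measured shows that. A new vial can carry HS-positive cells that become the majority in a fortnight, although how commonly is unknown. With a parent-like fraction f, only (1 − f) of the true mean difference survives. Lysis conceals the mixture, and all four repeats share it.

She should rest trypsinised cells from the assay passage in medium for an hour, then stain both lines with 10E4, including a viability dye and a secondary-only tube. Flow histograms will show whether the mutant is uniformly negative.

If it is mixed, she should subclone at 0.5–1 cell per well, check for single colonies and test around twenty. Negative and positive siblings should be frozen promptly and restained with each assay. Their difference in median peptide fluorescence on ice, after subtracting unstained values, estimates glycosaminoglycan-dependent binding. A peptide this cationic will probably retain some HS-independent signal.

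Pending the stain, the draft should call the comparison inconclusive.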